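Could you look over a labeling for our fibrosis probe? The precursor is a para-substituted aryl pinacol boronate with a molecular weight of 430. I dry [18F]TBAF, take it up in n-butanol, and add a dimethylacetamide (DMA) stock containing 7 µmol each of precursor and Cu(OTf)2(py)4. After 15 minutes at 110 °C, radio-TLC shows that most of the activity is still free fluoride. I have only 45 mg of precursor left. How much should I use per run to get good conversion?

Stay at 7 µmol for now and split that stock into two solutions. Your copper never gets time alone with the fluoride, and providing it can roughly double conversion at this loading. Adding more precursor first could drain your supply needlessly.

Dissolve 3.0 mg boronate in 300 µL DMA and, separately, about 4.9 mg copper complex in 100 µL DMA. Dry the fluoride with 0.75 µmol tetrabutylammonium bicarbonate and redissolve it in 200 µL n-butanol. **Add just the copper and stir for five minutes at room temperature.** Then add the boronate, stir at 110 °C for 15 minutes, cool, and quench with 1 mL water.

Support for this order is narrow, and the five minutes has not been optimized, so run it in triplicate alongside your present procedure. That will use about 18 mg. If it helps, keep it and step boronate and copper down together while conversion remains acceptable.

Finally, verify the product by HPLC co-injection. Inject authentic protodeboronated arene too, since it may elute close to your probe and compete for its target.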